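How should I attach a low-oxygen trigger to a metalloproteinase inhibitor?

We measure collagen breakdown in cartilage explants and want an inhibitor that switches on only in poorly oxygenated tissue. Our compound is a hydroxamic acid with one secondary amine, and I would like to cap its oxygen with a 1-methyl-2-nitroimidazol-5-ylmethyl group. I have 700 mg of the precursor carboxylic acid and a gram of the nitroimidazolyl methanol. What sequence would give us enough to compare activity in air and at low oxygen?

Build the hydroxamic acid first and put the cap on afterward. It is tempting to turn your alcohol into the O-substituted hydroxylamine through N-hydroxyphthalimide, since coupling that reagent guarantees the oxygen linkage. With this nitroimidazole, however, the hydroxylamine is unstable. Its breakdown is poorly understood, so you cannot count on speed or chilling to save it.

Treat these equivalents as starting points.

1. Boc-protect the secondary amine so that it cannot compete for the alkylating agent.
2. Stir the protected acid with carbonyldiimidazole (1.5 equivalents) in dry THF for an hour at room temperature. Add hydroxylamine hydrochloride (2 equivalents) and stir for 18 hours. Expect to isolate 50–65%.
3. Separately, convert your alcohol to the chloride, handling the product as a potent alkylator.
4. Treat the hydroxamic acid with sodium hydride (1.0–1.1 equivalents) in dry DMF at −5 °C for 20 minutes. Add the chloride (1.0–1.1 equivalents), let the flask reach room temperature, and stir for 18 hours. Expect 70–85% of the O-alkyl product. Keep the batch small and never heat it, because sodium hydride in DMF can run away.
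5. Look for a gain of 139 Da by LC-MS. A gain of 278 Da means dialkylation and calls for less base and chloride. The N- and O-alkyl isomers weigh the same, so also confirm an oxygen-bound methylene by carbon NMR and loss of the ferric chloride color.
6. Remove Boc with trifluoroacetic acid and triisopropylsilane in dichloromethane for about an hour at room temperature, then purify by reversed-phase HPLC. Expect 50–60%, or roughly 20–30% from the protected acid.
7. Check by HPLC for free inhibitor, which would act on your explants regardless of oxygen.

These yields are not established across scaffolds, so try a small portion before committing your 700 mg.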